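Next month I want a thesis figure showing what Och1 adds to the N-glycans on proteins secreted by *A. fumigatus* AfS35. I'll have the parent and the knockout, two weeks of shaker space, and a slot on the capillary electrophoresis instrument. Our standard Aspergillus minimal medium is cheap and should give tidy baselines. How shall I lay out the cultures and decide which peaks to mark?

I need the parent to make these glycans before I can show the knockout losing them. In minimal medium it won't show them, and I'd get two tidy, matching traces. In Sabouraud broth it will, so half my shaker space goes to Sabouraud.

Per litre, that means 40 g glucose, 5 g peptone and 5 g pancreatic casein digest, adjusted to pH 5.6. I won't just spike our minimal medium with peptone, because the effect is known for the broth as a whole. Both sets get three days at 37 °C, and I'll release glycans from the same amount of secreted protein throughout. A flask with no fungus will reveal the broth's own peaks.

I also need to obtain the knockout complemented from the constitutive *gpdA* promoter. Its Och1 peaks should exceed the parent's, although alone it only tells me what strong expression does.

The figure will have one panel per medium. I'll mark the parental peaks that are missing from knockout and blank and return on complementation.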